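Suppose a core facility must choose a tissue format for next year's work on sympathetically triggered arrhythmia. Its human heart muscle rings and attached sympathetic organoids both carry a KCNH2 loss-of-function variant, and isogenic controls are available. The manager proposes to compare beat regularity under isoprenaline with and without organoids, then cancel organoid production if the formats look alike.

Would matching results justify cancellation?

No. Isoprenaline misses irregularity that nicotine under atropine provokes in such innervated tissue. This is known for two variants in one background, so the facility should test its line.

What comparison should guide the budget?

Give innervated mutants and controls 30 µM nicotine under 100 nM atropine, and 1 µM isoprenaline separately, comparing interval standard deviations with baseline and across genotypes. Check nicotine under atropine on neuron-free mutants against their own baseline for direct effects.

Which outcome settles it?

If only innervated mutants given nicotine turn irregular, keep producing organoids.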